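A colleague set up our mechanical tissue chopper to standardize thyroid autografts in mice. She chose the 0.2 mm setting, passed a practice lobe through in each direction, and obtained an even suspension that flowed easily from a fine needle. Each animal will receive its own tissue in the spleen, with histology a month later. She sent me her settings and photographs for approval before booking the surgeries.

I recommended resetting the chopper to 0.7 mm and using a 20G needle, since soft thyroid squeezes through its roughly 0.6 mm bore. If pilot mice bleed, she should switch to 0.5 mm and 23G. Her fine suspension handles well, but such tiny fragments tend to vanish within a month, probably because cutting injures most of their follicles. Central hypoxia is the lesser danger, as the spleen restores perfusion in about two days. Results differ between labs, so she should confirm follicle survival in a few animals first.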